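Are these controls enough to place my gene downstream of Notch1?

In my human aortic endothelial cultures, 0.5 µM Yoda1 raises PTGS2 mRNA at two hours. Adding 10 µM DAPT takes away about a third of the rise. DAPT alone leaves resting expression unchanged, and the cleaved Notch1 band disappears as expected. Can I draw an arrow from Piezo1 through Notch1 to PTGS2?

Not yet. Both controls would also pass if DAPT were simply weakening your stimulus, and it can: roughly 30% of the endothelial calcium response to Yoda1 may be lost at 10 µM. Near-complete loss of induction would be more persuasive, but a third is ambiguous.

Cross vehicle and Yoda1 with vehicle, DAPT and 5 µM GI254023X, which inhibits ADAM10 and can stop Notch1 cleavage while sparing calcium entry. Blot at 30 minutes and collect RNA at two hours, including HES1, HEY1 and DLL4 as positive controls.

Record fura-2 signals in identically dosed sister wells, because the size of DAPT's effect is poorly established across cell types. Take the area above baseline over one fixed window covering the sustained phase, remove the corresponding no-Yoda1 area, and calculate the loss as 1 − (inhibitor area / vehicle area). This is a diagnostic, so do not use it to correct your qPCR.

Draw your arrow if GI254023X and NOTCH1 knockdown both reduce induction with calcium intact. If they suppress cleaved Notch1 but PTGS2 responds normally, suspect DAPT's upstream effect.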